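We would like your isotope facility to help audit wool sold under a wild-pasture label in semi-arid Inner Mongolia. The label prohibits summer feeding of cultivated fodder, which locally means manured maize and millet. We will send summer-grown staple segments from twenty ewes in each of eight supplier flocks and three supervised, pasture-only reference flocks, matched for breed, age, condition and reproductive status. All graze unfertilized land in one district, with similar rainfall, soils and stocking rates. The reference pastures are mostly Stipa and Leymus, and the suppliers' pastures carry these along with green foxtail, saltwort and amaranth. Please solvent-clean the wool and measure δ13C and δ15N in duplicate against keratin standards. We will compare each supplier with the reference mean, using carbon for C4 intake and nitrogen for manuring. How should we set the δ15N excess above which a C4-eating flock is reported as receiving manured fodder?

The detail that stops me is the difference between the plant lists. Stipa and Leymus are C3 grasses, whereas green foxtail, saltwort and amaranth are C4 plants, like maize and millet. A supplier's sheep could therefore grow wool with a strong C4 signal while obeying the label, which leaves nitrogen carrying the whole accusation.

I can set aside several ordinary reasons for a nitrogen difference. Similar rainfall, soils and stocking rates make broad environmental differences unlikely, and matching the ewes limits effects of growth, lactation and nutritional stress. Summer segments should largely exclude winter feeding, while cleaning and duplicate measurements should keep analytical error small.

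None of that makes the wild plants isotopically equivalent. Species on the same unfertilized soil can differ in δ15N by several per mil because they differ in rooting depth, fungal partners and the nitrogen they take up. Amaranth and saltwort also tend to favour disturbed, nitrate-rich or saline patches, including resting places where dung accumulates and ammonia loss enriches the remaining nitrogen. I would therefore expect a real risk that eating these weeds raises both δ13C and δ15N, giving just the pattern you intend to report as manured fodder, although results are mixed on whether wild C4 plants are higher in δ15N than their C3 neighbours. I cannot say how large that rise is in your district, but your references cannot tell me either.

Could I compensate with a generous cutoff, perhaps three standard deviations above the reference mean? That would only describe variation among sheep eating different vegetation. Twenty ewes make each flock mean precise without removing the bias, and a cutoff raised by guesswork could also miss real feeding.

So I am confident that no defensible threshold can be set from these three flocks, and I would not report violations against them. I would first obtain summer wool from several supervised, pasture-only flocks grazing the suppliers' kind of vegetation, spanning their range of wild C4 intake. The threshold would then be the upper prediction limit for a compliant flock's δ15N at a given δ13C, with flocks as the replicates. Before using it, I would measure local manured maize and millet alongside the weeds. If their values overlap, these two isotopes cannot settle the audit.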